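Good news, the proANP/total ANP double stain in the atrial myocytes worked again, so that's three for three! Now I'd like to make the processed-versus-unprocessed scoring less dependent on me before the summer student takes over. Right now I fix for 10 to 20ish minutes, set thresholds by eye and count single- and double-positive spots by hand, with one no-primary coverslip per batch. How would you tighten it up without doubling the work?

Three for three is a good point to lock the protocol, after one check on what "processed" means. Atrial granules store mostly intact proANP, which corin cleaves around secretion, so total-only spots could be precursor with a hidden epitope. Stain and image, exactly as usual, myocytes that show only precursor on a reducing blot suitable for small peptides. Your untreated cells may do. If total-only spots are similarly common there, try antigen retrieval. Label the category "proANP not detected" unless it appears only alongside cleavage and you can confirm it independently, for example by blotting isolated granules.

Then I would standardise fixation and replace hand scoring with a Fiji macro or CellProfiler pipeline, which should save time overall.

- Fix for a timed 15 minutes at room temperature with the same formaldehyde formulation. Variable crosslinking can affect the two epitopes differently and mimic a processing change.
- Save the acquisition settings, avoiding saturation, and choose fields in the nuclear or brightfield channel. About ten fields per coverslip is a sensible start.
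- Detect spots in the total ANP channel, then measure both channels within each spot after local background subtraction. Report the proANP/total ratio as well as the counts, since dim spots easily become falsely single-positive.
- Set one threshold rule. Keep the no-primary coverslip, but add one lacking only the proANP primary, and use the 99th percentile of its spot intensities in that channel as your cutoff. This captures bleed-through and secondary cross-reaction too.
- Include an untreated reference coverslip in each batch, and agree beforehand how much drift means restaining, using your three runs as a guide.

Try the pipeline on about 20 existing images, comparing its overlays with your counts, then freeze the settings. Where perinuclear granules are too crowded to separate, use the integrated ratio for that region. Have the student analyse the same images with coded filenames and stain one batch alongside you. Summarise per cell, then per myocyte preparation, which is your real replicate.

Finally, leave a one-page protocol with example images of accepted spots, rejected spots and a failed stain.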